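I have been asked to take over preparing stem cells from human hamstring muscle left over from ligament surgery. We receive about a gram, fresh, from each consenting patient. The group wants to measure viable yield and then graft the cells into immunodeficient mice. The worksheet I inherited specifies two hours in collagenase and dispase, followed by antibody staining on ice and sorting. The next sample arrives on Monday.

Those two warm hours worry me most. Freeing the cells turns on p38 and JNK within 40 minutes, so they would reach the ice already heading towards activation or death.

I will add both inhibitors fresh from DMSO stocks. My digestion, red-cell lysis, staining, sorting and collection buffers get 10 µM SB202190 plus 2.5 µM SP600125. The pot sent to theatre and the washes get a tenth of that. After 20 minutes at 37 °C, I will draw the liquid off the settled pieces into ice-cold HBSS/BSA with full-strength inhibitors, then give the pieces another 20 minutes in fresh mix.

Mouse gates would mislead me here. I need live, lineage-negative cells that lack CD34 and carry CD29, CD56 and α7-integrin.

The human evidence is thin and does not separate the drugs from the shorter incubation, so I cannot promise a particular gain. I will split Monday's sample, give half DMSO alone, and look for weaker phospho-HSP27 and phospho-c-JUN after digestion and more live cells per gram in the treated half.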